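Dear student,

How can a nearly complete bacterial genome lack half its transfer RNA genes? Those genes cluster in repeats longer than a short, unpaired read, and the assembler drops the clusters whole. More of the same sequencing leaves the same holes. When recovery depends on sequence, absence can simply describe the method.

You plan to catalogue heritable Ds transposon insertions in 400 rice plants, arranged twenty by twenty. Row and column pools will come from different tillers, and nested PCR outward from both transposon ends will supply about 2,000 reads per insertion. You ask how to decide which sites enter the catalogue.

Your junctions, like those genes, are unlike sequences passing through one process, which may consistently shortchange some. Here the suspect is amplification, and a strict filter would mistake poorly recovered insertions for artefacts. With maize Mutator, about a quarter of sites show only one end despite deep sequencing, probably because repeats and flanks differ. Yet each insertion behaves similarly across pools.

So merge both ends into one coordinate, normalise pool totals, and accept sites above background in exactly one row and one column. Require neither both junctions nor a typical count. Since rice may differ, check that row and column counts correlate, and test some one-ended calls in progeny.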